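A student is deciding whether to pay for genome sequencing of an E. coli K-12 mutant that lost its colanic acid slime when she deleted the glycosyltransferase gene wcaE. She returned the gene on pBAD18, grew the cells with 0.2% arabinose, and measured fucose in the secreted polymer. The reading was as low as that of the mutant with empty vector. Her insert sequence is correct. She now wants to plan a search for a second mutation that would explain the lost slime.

**1. Failed rescue usually prompts a mutation hunt, but that assumes the enzyme dose was harmless. Why might it not be?**

Excess glycosyltransferase can depress polymer output as far as deletion does. Leakage from multicopy pBAD18 may supply enough enzyme, so adding arabinose can hide a rescue.

**2. What should she do before ordering sequencing?**

She should test without arabinose. Using uninduced starters and glucose-free medium, she grows parent and mutant, each with vector or wcaE, at zero, 0.2% and preferably intermediate doses. She follows growth, harvests at matching phases and divides fucose by cell density. At each dose, percent rescue is 100 × (mutant with gene − mutant with vector)/(parent with vector − mutant with vector).

**3. Which results would change her decision?**

Repeatable uninduced rescue establishes complementation, and full rescue removes her reason to search. If induced wcaE lowers the parent's output or growth relative to vector, her original failure says nothing. Evidence for this effect is thin, so her own controls must decide. If every dose fails, she should first try one copy under the native promoter.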